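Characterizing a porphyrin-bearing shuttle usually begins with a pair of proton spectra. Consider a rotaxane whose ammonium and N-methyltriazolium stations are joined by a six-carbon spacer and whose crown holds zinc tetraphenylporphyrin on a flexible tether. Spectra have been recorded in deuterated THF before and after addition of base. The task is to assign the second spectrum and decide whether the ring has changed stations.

Search for the new N–CH₃ resonance roughly 0.6 ppm downfield of the old one. Although undecorated crowns move this signal upfield, they are poor models for the starting state of this compound. The protonated dication probably adopts a compact fold in which the porphyrin shields the free triazolium. Shuttling relaxes the fold, and the methyl ends up less shielded despite the crown's arrival. Neither a long spacer nor a short tether rules out such contact.

Determine ring position independently of the methyl. Successful transfer moves the triazolium C–H about 1.5 ppm downfield and the adjoining methylene about 0.7 ppm downfield, while the methylenes around the former ammonium move about 1.2 ppm upfield. When all three conform, assign the ring to the triazolium.

Next, repeat the switch with a porphyrin-free analogue, whose methyl should move upfield. Also inspect protons remote from the stations, where changes of 0.1–0.4 ppm suggest folding.

The direction of the reversal is better established than its size or cause. Evidence is confined to closely related porphyrin rotaxanes, so other aromatic pendants require their own controls.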